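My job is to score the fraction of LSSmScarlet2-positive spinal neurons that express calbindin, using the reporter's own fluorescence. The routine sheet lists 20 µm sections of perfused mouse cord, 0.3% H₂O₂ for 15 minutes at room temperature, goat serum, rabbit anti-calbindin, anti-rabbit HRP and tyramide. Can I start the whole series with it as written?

Background from endogenous mouse immunoglobulin shouldn't trouble me, since the primary is rabbit.

I am, however, borrowing a routine designed around one signal and asking it to preserve two. A step earns the description "mild" by sparing what its designers cared about, and may still ruin something they never measured.

This sheet protects the calbindin stain, while my denominator depends on a fluorescent protein surviving an oxidant. I could lose the denominator altogether, or get a plausible fraction that represents only the brightest neurons.

So it isn't ready. A quarter of an hour in 0.3% peroxide can fully quench LSSmScarlet2, and no safe lower dose is established. I'll delete that line, block for an hour in 5% goat serum with 0.3% Triton X-100, and substitute a far-red anti-rabbit secondary for HRP and tyramide. The series can start once matched images of the same cells, before and after staining, show that dim neurons persist as well as they do in buffer alone.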